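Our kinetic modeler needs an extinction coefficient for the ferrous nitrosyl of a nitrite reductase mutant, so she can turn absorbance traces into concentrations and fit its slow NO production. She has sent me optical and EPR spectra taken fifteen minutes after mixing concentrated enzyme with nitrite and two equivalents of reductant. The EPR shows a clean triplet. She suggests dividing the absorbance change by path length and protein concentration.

That division assumes full occupancy, which a clean triplet doesn't prove. With NO escaping and electrons scarce, my coefficient could be severalfold too small, inflating all her concentrations. Fifteen minutes is also early, since mutants may need over an hour, probably awaiting proximal ligand dissociation to drive reduction.

I'll repeat the anaerobic reduction for 30 minutes, then supply 30 equivalents of DEANO, whose released NO forces the binding equilibrium back. I'll keep everything capped until the heme spectrum levels off, roughly another hour, and verify occupancy by spin counting before dividing anything.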